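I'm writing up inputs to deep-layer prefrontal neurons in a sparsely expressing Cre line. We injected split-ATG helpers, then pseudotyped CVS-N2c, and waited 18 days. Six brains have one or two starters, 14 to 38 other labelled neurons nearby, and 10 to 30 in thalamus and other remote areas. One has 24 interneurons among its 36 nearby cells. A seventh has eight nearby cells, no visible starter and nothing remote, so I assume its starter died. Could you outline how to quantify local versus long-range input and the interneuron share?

Your seventh brain probably shows background. CVS-N2c typically takes about a month to cause visible damage, so starter death is a poor first explanation. Cre-independent TVA expression, which split-ATG helpers do not abolish, lets rabies directly infect nearby cells without detectable tag or distant spread. The other six brains probably contain such cells too, perhaps as many as their real local inputs.

1. Measure that background in several Cre-negative littermates. Give them the same virus lots and doses at the same coordinates, sample sections identically, and perfuse at 18 days, because labelled cells accumulate. Everything else depends on these animals, and your seventh brain cannot replace them.
2. Tabulate nearby non-starter cells (L) and remote cells (D) for each brain with starters, and nearby cells (B) for each littermate. Verify that littermates have no remote labelling, and compare the spatial extent of the local clusters. Describe the seventh brain separately.
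3. Report (mean L − mean B)/mean D as the corrected ratio, leaving the remote counts untouched. Bootstrap whole mice from both groups to obtain an approximate interval. Stay on a linear scale, as subtraction can give zero or negative values.
4. Challenge each brain with (L − Bmax)/D, where Bmax is the largest littermate count. Any brain with L at or below Bmax remains in the dataset, with its local labelling described as indistinguishable from background.
5. For the interneuron share, suppose that every background cell was an interneuron. With C interneurons, use (C − Bmax)/(L − Bmax), provided L exceeds Bmax. Your example becomes (24 − Bmax)/(36 − Bmax), so a Bmax of 12 would reduce two thirds to one half and remove the majority.
6. Publish the raw, littermate and corrected numbers, and keep only the conclusions that withstand subtraction. If littermates are unavailable, give the raw ratio as an upper estimate without claiming that local inputs dominate.

Background could occasionally exceed your largest control, and no particular cell is confirmed as an input by this calculation. The corrected figures also cover only the small, possibly biased share of inputs that rabies labels.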